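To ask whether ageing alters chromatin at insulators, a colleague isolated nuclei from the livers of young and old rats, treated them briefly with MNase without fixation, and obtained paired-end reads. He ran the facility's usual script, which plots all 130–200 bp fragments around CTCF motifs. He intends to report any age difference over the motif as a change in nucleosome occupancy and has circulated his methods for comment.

Split the fragments before comparing ages, starting with 162–188 bp for neighbouring nucleosomes and 122–137 bp for whatever covers the motif. Leave 138–161 bp unused, although it holds the textbook 147 bp core. In gentle native digests, many nucleosomes keep some linker, while CTCF-bound DNA can survive at almost nucleosome length. The facility script could therefore turn a binding difference into an apparent nucleosome difference.

These limits come from one protocol in a cell line, and reports elsewhere conflict. Test them in liver by plotting fragment size against midpoint offset in the age group with stronger binding. Move the long class upward if the motif-centred cluster reaches into it.

Next, use the same limits on similarly digested livers, bin midpoints at 10 bp, average over three bins and normalise to the plotted region's mean. Describe the outcome as positioning, since this scaling cannot give absolute occupancy.

Finally, add CTCF ChIP at both ages and H3 ChIP at two digestion strengths. Central H3 that declines with stronger digestion points to fragile nucleosomes. A weaker centre between intact arrays does not establish that CTCF has gone.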